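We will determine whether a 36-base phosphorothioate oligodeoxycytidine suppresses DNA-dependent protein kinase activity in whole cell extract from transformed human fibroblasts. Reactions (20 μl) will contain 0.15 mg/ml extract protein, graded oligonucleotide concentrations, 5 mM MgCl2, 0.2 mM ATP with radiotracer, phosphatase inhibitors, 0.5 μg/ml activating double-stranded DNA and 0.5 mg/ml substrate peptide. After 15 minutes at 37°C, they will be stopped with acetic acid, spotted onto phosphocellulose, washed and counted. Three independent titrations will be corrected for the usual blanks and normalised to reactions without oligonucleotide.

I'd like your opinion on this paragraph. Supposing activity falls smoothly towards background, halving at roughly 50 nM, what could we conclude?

The design suits the stated aim. Peptide phosphorylation, corrected for blanks that I take to include reactions without peptide and without activating DNA, measures DNA-dependent kinase activity, and three independent titrations will show its reproducibility. Please name those blanks and give the concentration range.

The natural question with a crude extract is whether other components could create the decline. Phosphatases are inhibited, and phosphorothioate linkages should largely resist nucleases for 15 minutes. Each reaction contains only 3 μg of protein against 4 nmol of ATP, so oligonucleotide-stimulated ATPases are unlikely to exhaust the substrate. At 50 nM, the oligonucleotide supplies under 2 μM of backbone charge, far too little to sequester 5 mM magnesium or roughly 300 μM peptide. Other proteins may bind some of it, but that would lower its free concentration and make it appear less potent, rather than create inhibition. This would matter for reporting a binding constant or identifying the protein it contacts, and the paragraph proposes neither.

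The potency is also physically reasonable, since 50 nM is roughly 0.5 μg/ml, similar to the activating DNA. Competition with that DNA is a plausible mechanism, although this titration does not test it.

You could conclude that the 36-base oligonucleotide potently and dose-dependently suppresses DNA-dependent protein kinase activity in this extract, approaching complete inhibition, with an IC50 of about 50 nM under these assay conditions.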